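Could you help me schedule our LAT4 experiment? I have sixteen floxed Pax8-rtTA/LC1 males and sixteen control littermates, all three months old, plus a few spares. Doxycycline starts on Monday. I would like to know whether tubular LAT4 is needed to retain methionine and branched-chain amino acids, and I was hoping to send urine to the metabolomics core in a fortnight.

Amino acids reach urine when their filtered load escapes the transporter protein still present. Deletion only stops replacement, and after a fortnight cortex will probably retain well over half its LAT4.

Dose everyone on days 0–10, boost on days 28–30, and collect on days 35–36. By day 28, put half of each group on 40% casein and the rest on isocaloric 18%, since normal feeding reveals little. Afterwards, blot cortical membranes on their own, looking for roughly 90% loss. Five weeks is not a proven minimum, and your spares could test earlier dates.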